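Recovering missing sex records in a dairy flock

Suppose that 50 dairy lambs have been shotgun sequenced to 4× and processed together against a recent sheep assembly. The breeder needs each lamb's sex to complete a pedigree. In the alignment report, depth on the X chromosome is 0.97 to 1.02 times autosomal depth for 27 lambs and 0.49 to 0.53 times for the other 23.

On some references, including Oar_v4.0, relative X coverage runs so low that typical ewes miss the human female threshold, and cutoffs must be reset from the observed clusters. These lambs already group at 1.0 and 0.5, so the conventional thresholds are adequate.

Divide X reads per base by each autosome's value, and calculate the mean of the 26 ratios with an interval of 1.96 standard errors on each side. Record a female when the lower bound exceeds 0.80 and a male when the upper bound is below 0.60. Leave any others unassigned.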